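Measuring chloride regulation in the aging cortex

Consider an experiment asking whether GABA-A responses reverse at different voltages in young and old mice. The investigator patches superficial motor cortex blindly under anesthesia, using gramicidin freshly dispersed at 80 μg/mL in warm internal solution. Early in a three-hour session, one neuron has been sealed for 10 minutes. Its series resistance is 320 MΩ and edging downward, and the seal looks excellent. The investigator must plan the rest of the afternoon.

It is easy to misjudge this cell as promising and grant it the 30–60 minutes customary in slices. Doing so sacrifices 20–50 minutes better spent finding other neurons. Fresh, warm, concentrated gramicidin opens usable patches in vivo within roughly 10 minutes, and those left above 100 MΩ reportedly never catch up.

Time every attempt from the gigaseal, record when resistance steadies below 100 MΩ, and change pipettes if it is still higher at minute ten. This cell should go. Since the rule reflects practical experience, confirm it by plotting resistance over time in both age groups.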